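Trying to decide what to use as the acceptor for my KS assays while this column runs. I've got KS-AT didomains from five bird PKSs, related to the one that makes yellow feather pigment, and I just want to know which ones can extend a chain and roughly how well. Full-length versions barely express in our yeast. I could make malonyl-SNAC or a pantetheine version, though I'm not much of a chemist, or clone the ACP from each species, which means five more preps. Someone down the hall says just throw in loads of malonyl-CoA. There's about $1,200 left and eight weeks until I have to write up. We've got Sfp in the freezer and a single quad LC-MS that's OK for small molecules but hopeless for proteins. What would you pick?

I'd buy or make E. coli ACP and use it with all five didomains. An excised bird PKS ACP can load normally yet give no product with its own KS, where E. coli ACP works, perhaps because it evolved to find separate partners. That may not hold for all five, so compare one bird ACP alongside. Order the yellow pigment PKS's ACP codon optimised with a cleavable His-thioredoxin tag for solubility, which should cost a few hundred dollars and take two or three weeks.

Load apo-ACP using Sfp, malonyl-CoA and 10 mM magnesium chloride before adding starter, or Sfp will attach that too. Holo-ACP relies on the AT or self-loading instead. Check loading by urea PAGE. Start with 100 to 200 µM ACP, 5 µM KS-AT, 1 mM malonyl-CoA and 0.5 mM acetyl-CoA in phosphate at pH 7. Longer starters may be rejected.

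Your single quad will do. Trap the unstable keto product with 4 mM NADPH and 5 µM ketoreductase, such as borrowed FabG. Release with base, acidify and measure 3-hydroxybutyrate against a standard. Include no-enzyme, no-starter and cerulenin controls, and rank using three time points. The ranking will partly reflect ACP compatibility. For a negative that matters, check reduction of acetoacetyl-ACP and try priming with Sfp-loaded acetyl-ACP. Failure with both carriers is inconclusive, since the didomain may need the rest of the enzyme.

While the orders ship, spend an afternoon trying 2 to 5 mM malonyl-CoA alone. A positive is useful, but a blank tells you little. If you have no soluble ACP by week four, make malonyl-pantetheine enzymatically from malonate, pantetheine and ATP with borrowed MatB.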